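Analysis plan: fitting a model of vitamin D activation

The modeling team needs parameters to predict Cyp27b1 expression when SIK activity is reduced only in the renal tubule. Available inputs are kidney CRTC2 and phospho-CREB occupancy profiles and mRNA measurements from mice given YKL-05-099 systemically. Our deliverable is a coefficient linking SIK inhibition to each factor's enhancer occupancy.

These profiles arise from a kidney exposed to both the drug and whatever hormones the drug changes. YKL-05-099 can increase circulating parathyroid hormone (PTH), with enhancer phospho-CREB approaching what PTH injection gives. A direct fit would assign that signal to tubular SIKs and could overpredict a tubule-only intervention severalfold.

Hormones will therefore enter the model as measured inputs. We will sample PTH and FGF23, which suppresses the gene, between half an hour and one day after dosing, covering every harvest. The PTH response is not found consistently across laboratories, so we will verify it at one and three hours.

We will add matched vehicles, a separately timed PTH arm and the chemically distinct inhibitor SK-124. We expect SK-124 to bring in CRTC2 with PTH and phospho-CREB unchanged, and will confirm this.

SIK coefficients will be fitted to treated-over-vehicle density ratios for effects the inhibitors share, using the PTH-neutral compound for magnitude. Effects seen only with PTH and YKL-05-099 will go provisionally to the hormone term, pending receptor blockade. Estimates will apply only to the loci and doses measured.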